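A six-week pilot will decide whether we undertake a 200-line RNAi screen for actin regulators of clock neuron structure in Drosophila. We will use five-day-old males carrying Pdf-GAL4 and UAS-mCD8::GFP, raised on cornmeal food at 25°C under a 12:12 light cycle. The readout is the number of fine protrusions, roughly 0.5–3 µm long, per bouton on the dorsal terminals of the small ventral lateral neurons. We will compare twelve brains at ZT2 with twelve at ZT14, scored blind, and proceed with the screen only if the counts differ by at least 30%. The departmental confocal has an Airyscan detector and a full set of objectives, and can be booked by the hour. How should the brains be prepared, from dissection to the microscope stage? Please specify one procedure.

The customary preparation uses formaldehyde fixation, detergent washes, anti-GFP staining and a glycerol mountant. It works well for the daily change in the spread of these terminals, but that measurement concerns whole axonal branches. The readout here is thin membrane protrusions, probably supported by dynamic actin. Formaldehyde acts slowly enough for such structures to retract or fragment, and detergent and mounting can distort them further. Loss is not certain, but it could flatten a real 30% difference and cancel the screen, and blind scoring would not reveal it.

Glutaraldehyde would preserve them better, at the cost of autofluorescence and a procedure that would itself need validating. Imaging unfixed tissue avoids the issue, provided its own drawbacks are tolerable. Signal should be adequate, since Pdf-GAL4 drives membrane GFP strongly and Airyscan is sensitive. Depth is manageable because the terminals lie near the posterior dorsal surface, and protrusions of 0.5 µm should be detectable with a high-aperture lens. The clock should not drift materially within minutes of dissection. Explants can remodel, but a short, constant delay limits that, and hourly booking makes it practical.

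The brains should therefore be imaged live, unfixed and unstained. Dissect one at a time in room-temperature, oxygenated adult haemolymph-like saline, removing overlying tracheae without pulling on the dorsal brain. Place the brain posterior side against a poly-L-lysine-coated coverslip, in saline, with spacers to prevent compression. Image native GFP immediately in one low-power Airyscan stack, using a high-aperture water-immersion objective. Hold the interval from dissection to imaging at about ten minutes, and spread the brains over several days so that each falls within half an hour of ZT2 or ZT14, keeping the ZT14 flies dark until dissection.

Confidence is fairly high that this is the safer preparation for the decision, although whether the counts cycle remains open.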